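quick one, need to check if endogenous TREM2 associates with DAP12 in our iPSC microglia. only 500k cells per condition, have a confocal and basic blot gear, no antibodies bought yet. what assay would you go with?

I'd use an in situ proximity ligation assay (PLA). It suits your confocal and needs few cells, whereas endogenous co-IP from 500,000 is marginal.

- Plate 30,000 to 50,000 cells per well in chamber slides, fix in 4% PFA for 10 to 15 minutes, and permeabilise with 0.1% Triton.
- Buy antibodies from two host species, validated for immunofluorescence, with matching PLA probes. Ideally both should bind the cytoplasmic tails, which puts the epitopes on the same side of the membrane. Titrate each by ordinary staining first.
- Use TREM2 knockout or knockdown cells as your main negative, plus each primary alone. Pairing DAP12 with an unrelated membrane protein controls for crowding.
- Count puncta in z-stacks of at least 50 cells per condition, across three differentiations. Stain for each protein in parallel, since expression changes also alter counts.

PLA shows proximity within about 40 nm. If you need evidence of a physical complex, pool a few million cells for co-IP and lyse in 1% digitonin, since harsher detergents can break this transmembrane interaction. DAP12 is only about 12 kDa reduced, so use a 0.2 µm membrane.

If you mainly care whether the pair signals, stimulate with a TREM2 agonist antibody for about five minutes and blot for phospho-SYK against an isotype control, which should be feasible with your current numbers.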